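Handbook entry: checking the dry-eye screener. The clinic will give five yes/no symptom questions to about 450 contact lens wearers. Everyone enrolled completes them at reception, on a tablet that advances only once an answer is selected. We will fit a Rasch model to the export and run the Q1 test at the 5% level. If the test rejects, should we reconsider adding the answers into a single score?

1. Confirm that the export holds five answers per wearer. This matters because filling gaps in a short yes/no scale with rounded Rasch predictions makes Q1 reject a sound model, most of the time once 20–30% of answers are missing. The tablet leaves no gaps, so nothing is imputed and that problem cannot arise.

2. Fit the model to the table as it stands, by marginal maximum likelihood, and record the difficulties and latent variance. Every entry is a real answer, so there is no filling to correct for.

3. Run Q1 at the planned level. Skip any separate analysis of complete cases, because it would use the same people and return the same result.

4. Read the result in the ordinary way. A true model will be rejected about one time in twenty, so a rejection is evidence of misfit, although it does not tell you the cause.

5. If Q1 rejects, examine which questions depart from the model and review their wording. Hold off adopting the single score until that review is done.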